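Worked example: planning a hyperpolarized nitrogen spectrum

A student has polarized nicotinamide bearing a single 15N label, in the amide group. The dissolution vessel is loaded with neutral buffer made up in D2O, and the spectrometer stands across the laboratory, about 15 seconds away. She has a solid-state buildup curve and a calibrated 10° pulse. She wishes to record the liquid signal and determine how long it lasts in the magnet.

The usual procedure is to dissolve near neutral pH and carry the sample straight over. Its weakness is that relaxation along the way can be much faster than a high-field T1 suggests. Nicotinamide labeled in the ring suffers badly from this, possibly because protons exchange at that exposed nitrogen. It calls for ordinary water at pH 12–13, despite a pKa of only 3.35, and neither D2O nor a transfer magnet saves it at neutral pH.

Here, however, the label is in the amide and the solvent is D2O. Amide polarization survives neutral transfer in this solvent, which replaces the attached protons with deuterons. Whatever happens at the unlabeled ring nitrogen does not affect her plan.

She should therefore use the buffer already loaded, transfer promptly, and pulse at a fixed interval TR. An exponential fit gives T1obs, and 1/T1 = 1/T1obs + ln(cos α)/TR, with α = 10°, removes the loss due to pulsing. Because laboratories report mixed results with nicotinamide, she should verify the arriving signal in a trial dissolution.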